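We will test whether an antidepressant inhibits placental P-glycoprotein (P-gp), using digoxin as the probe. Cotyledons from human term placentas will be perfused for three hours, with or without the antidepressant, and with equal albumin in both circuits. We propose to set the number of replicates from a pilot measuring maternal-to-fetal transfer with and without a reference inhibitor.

Review: A sample size based on one probe assumes that the probe meets the pump on its way across. If it can take another path, even strong inhibition barely changes transfer. This probably happens in mice, where gap junctions join two syncytial layers and appear to let narrow digoxin slip past the P-gp between them. A mouse study would call for bulky paclitaxel, corrected for protein binding.

That detour needs a second layer, however, and these placentas are human. They have a single syncytium, with P-gp facing the maternal blood, so the bypass gives no reason to change probes.

Run the digoxin pilot as written. Use its inhibitor response and its variation between placentas to calculate how many are needed for the smallest effect of interest, counting each placenta as one replicate.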